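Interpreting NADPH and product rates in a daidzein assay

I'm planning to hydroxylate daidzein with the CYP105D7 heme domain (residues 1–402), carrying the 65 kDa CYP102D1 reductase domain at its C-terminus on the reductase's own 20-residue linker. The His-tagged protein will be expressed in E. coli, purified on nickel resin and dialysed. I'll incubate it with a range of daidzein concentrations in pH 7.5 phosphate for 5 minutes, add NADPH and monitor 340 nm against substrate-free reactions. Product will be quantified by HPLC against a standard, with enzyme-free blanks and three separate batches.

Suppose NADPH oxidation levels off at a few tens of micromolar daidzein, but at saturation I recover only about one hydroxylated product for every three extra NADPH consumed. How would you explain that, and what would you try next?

A P450 uses one NADPH and one O2 for each hydroxylation, but the cycle can also abort, releasing superoxide or hydrogen peroxide, or spending a second NADPH to make water. Absorbance at 340 nm counts all of these routes, whereas HPLC counts only the productive one.

Your result therefore means roughly 33% coupling of the daidzein-stimulated consumption. That is unsurprising for an artificial fusion, where the second electron may arrive slowly or a loosely positioned substrate may escape attack. The plateau shows saturation of the stimulated turnover, but the NADPH rate overstates hydroxylation about threefold, so take kcat and Km from the product data.

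Could the bulky reductase be distorting the pocket? It is tethered by a flexible linker and delivers electrons at the proximal face of the heme, opposite the substrate site. Saturation at tens of micromolar is also ordinary for such a substrate, so there is little reason to blame obstruction.

Next, I would find where the other two-thirds of the electrons go. Measure peroxide, NADPH, oxygen and product over the same initial interval, with and without daidzein. Peroxide formation, directly or through superoxide, uses one NADPH per O2, while water formation uses two. Then try a few linker lengths, comparing them with the heme domain supplied with separate ferredoxin and reductase. If coupling improves, optimise electron delivery. If it stays near a third, try active-site substitutions that hold daidzein more snugly.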